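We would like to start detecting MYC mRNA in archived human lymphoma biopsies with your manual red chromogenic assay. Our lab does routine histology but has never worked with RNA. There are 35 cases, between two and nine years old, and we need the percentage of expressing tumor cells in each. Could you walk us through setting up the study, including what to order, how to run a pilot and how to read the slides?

Start with a six-case pilot spanning your block ages, since RNA preservation is the main uncertainty.

- Order the RNAscope 2.5 HD Red kit, human MYC and PPIB probes, dapB, control slides, Superfrost Plus slides, an ImmEdge pen and EcoMount. You need a HybEZ oven and reagents for about 150 slides.
- Cut fresh 5 µm sections using gloves, a new blade and clean water. Include a known MYC-positive case.
- Begin with 15 minutes of retrieval and 30 minutes of Protease Plus at 40 °C. Extend retrieval to 30 minutes if PPIB is weak, or shorten protease if nuclei deteriorate.
- Compare the standard counterstain with 25% Gill's for 30 seconds, because crowded, dark nuclei hide dots. Dry before mounting, as alcohol dissolves the red.
- Run all three probes on every case, requiring at least four PPIB dots per tumor cell and under one dapB dot per ten cells.

Mark tumor using adjacent H&E and lineage stains, then count 500 cells at 40x. Fix your cutoff beforehand and also report the proportions with 0, 1 to 3, 4 to 9, 10 to 15 and over 15 dots. Have a second reader score a subset.

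During the pilot, view slides through a Texas Red filter. Fast Red fluoresces, so many extra dots mean you should lighten the counterstain or score in fluorescence.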